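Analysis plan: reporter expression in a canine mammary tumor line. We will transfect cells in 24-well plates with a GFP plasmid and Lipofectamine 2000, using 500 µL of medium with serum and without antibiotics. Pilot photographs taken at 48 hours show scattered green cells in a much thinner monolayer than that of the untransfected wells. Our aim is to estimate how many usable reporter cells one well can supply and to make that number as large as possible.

The thin monolayer may reflect apoptosis triggered by lipofection, which gentle medium does not necessarily prevent. We will therefore include caspase inhibition, which can increase both survival and the proportion expressing GFP.

Triplicate wells will receive Q-VD-OPh at 10, 30 or 100 µM, starting 20 minutes before the complexes and continuing until harvest at 48 hours. Controls will be vehicle-treated transfections and untransfected cells. All wells will contain 0.2% DMSO.

Photographs miss cells that have detached, so we will combine each well's medium with its attached cells before measuring cell number, dye exclusion and fluorescence. The primary outcome will be:

Yield = total cells × viable fraction × GFP-positive fraction among viable cells.

We will adopt the lowest dose that gives the full gain in yield, and use reduced PARP cleavage to confirm that apoptosis was blocked. Support for this treatment is limited to a little work in human cancer lines, so the vehicle comparison will decide whether we use it in these canine cells.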